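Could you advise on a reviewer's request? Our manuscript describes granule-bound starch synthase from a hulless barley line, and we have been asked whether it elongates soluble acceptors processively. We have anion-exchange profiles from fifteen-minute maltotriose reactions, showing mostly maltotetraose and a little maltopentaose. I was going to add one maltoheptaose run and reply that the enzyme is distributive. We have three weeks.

Your profiles support that reply only for short chains. Barley GBSS appears to turn processive near eight residues, where its activity roughly triples. Maltoheptaose accumulates just below that switch, and its faster-reacting products make a lone run ambiguous.

In week one, determine initial rates for all available lengths at one subsaturating molarity. These give k(n).

In week two, do the decisive experiment with maltooctaose or longer, alongside maltotriose. Use 5 mM acceptor and 7.5 mM ADP-glucose. Quench the first aliquots at a few percent conversion, and follow maltotriose for several hours so that its products pass eight residues. Keep only samples with donor remaining.

In week three, solve dc(n)/dt = k(n−1)c(n−1) − k(n)c(n) for the molar amounts a distributive enzyme would make, varying the unmeasured long-chain rates. Compare both series at equal glucose added, looking for an unexplained early tail. Then check whether the long acceptor's proportion of multiply extended products extrapolates above zero at zero conversion.

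Answer the reviewer length by length, noting that profiles only imply chain retention.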